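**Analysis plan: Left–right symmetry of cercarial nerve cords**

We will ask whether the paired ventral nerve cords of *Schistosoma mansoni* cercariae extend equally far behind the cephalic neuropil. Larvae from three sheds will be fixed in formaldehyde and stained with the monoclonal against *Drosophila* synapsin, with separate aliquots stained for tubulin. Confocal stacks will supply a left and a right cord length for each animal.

**Eligible material.** Only larvae spared Proteinase K treatment will be analyzed. That treatment compromises synapsin labeling and often leaves nerves undetectable with anti-tubulin, so a traced endpoint could merely mark where staining fails. Proteolysis of epitopes is likely but unproven, and the associated SDS and post-fixation remain possible causes. We will therefore omit the treatment in full.

**Preparation.** Synapsin aliquots will spend 2 hours in 4% formaldehyde in artificial pond water and 20 minutes in PBS containing 1% SDS. After rinsing, blocking and primary incubation, they will receive peroxidase-conjugated secondary at 1:100 for 2 hours at room temperature, 2 hours of washing, and fluorescein tyramide at 1:50. Tubulin aliquots will keep the standard 20–25-minute fixation.

**Quality criterion.** We will accept a batch when its neuropil and commissures are distinct. Tubulin-positive protonephridia will not qualify a batch, since they stay labeled even when neural signal is gone.

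**Outcome.** For each marker, we will divide the absolute left–right difference by the animal's mean cord length. We will report this index by shed, using accepted, undigested batches only.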